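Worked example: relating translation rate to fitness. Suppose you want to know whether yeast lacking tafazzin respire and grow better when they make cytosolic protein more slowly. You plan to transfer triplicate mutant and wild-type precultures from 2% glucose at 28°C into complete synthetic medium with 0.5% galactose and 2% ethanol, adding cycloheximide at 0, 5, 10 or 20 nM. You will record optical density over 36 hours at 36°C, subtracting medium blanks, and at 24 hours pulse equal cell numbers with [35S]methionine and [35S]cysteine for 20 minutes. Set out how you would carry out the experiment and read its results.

Wash out the glucose, inoculate at equal density, and calculate growth rates from blank-corrected curves, especially after galactose runs out and growth depends on respiring ethanol. Express acid-precipitable 35S counts relative to each strain's untreated control.

Might cycloheximide affect growth through another target? That would require a second action at just 5–20 nM, thousands of times below routine translation-blocking doses. It binds cytosolic ribosomes selectively and spares mitochondrial ones, and the pulse measures the slowdown directly, so this is unlikely.

Plot growth against incorporation for both strains. If mutant growth improves as incorporation falls, while wild-type growth holds or declines, slower cytosolic translation improves the mutant's respiratory growth.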